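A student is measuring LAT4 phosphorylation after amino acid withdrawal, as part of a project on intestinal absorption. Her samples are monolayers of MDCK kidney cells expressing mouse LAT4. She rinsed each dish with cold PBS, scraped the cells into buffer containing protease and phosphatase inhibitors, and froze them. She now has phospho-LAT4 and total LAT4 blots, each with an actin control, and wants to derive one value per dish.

Band intensity reflects the protein that survives collection. In scraped intestinal mucosa, LAT4 can degrade, probably because ruptured cells meet digestive proteases, so that tissue calls for washing and cold EDTA release of villi. These kidney monolayers carry no gut contents, so scraping is appropriate.

Each signal also scales with loading, which division by its own actin band removes. The corrected phospho signal still scales with transporter abundance, which division by corrected total LAT4 removes. She should therefore calculate (phospho-LAT4/actin)/(total LAT4/actin) from her existing blots and compare conditions.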